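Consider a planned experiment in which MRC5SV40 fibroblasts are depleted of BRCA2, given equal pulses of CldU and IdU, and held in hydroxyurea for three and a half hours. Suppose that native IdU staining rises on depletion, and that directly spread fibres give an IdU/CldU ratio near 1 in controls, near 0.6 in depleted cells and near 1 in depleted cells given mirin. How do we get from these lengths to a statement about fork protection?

Begin with how a tract forms. A fork moving at speed v through a pulse of duration t labels a length L = vt. Two equal pulses give adjoining tracts of about equal length, so the expected IdU/CldU ratio is 1.

During a stall, degradation starts with the newest DNA, which carries IdU. If a length d of visible label disappears, the ratio becomes R = (L − d)/L. Allowing for a control ratio R₀ that is not exactly 1, the additional fraction lost is about 1 − R/R₀.

This formula counts only damage that shortens the visible tract. It can therefore give zero even while nascent single-stranded DNA accumulates. That happens in hydroxyurea-treated MRC5SV40 cells when RAD52 is inhibited, where an S1 nuclease protocol reveals shortening that ordinary spreads miss. Raised staining with an unchanged ratio would call for comparing direct spreading, a mock digest and an S1 digest.

Here, however, the ratio already falls in direct spreads, and mirin restores it. Any further loss that the spreads overlook could only add to degradation that is already visible. The usual analysis applies:

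1. Measure both colours on well-separated fibres with adjoining CldU and IdU tracts, with sample identities hidden.
2. Calculate the ratio for each fibre, so that the first tract accounts for that fork's speed.
3. Take the median for each condition in each independent experiment.
4. Compare depleted cells with controls. The supposed values give 1 − 0.6/1 = 0.4, or about 40% of the visible IdU tract lost.
5. Compare depleted cells with and without mirin. A return towards 1 supports dependence on MRE11, the nuclease that mirin inhibits.

The brighter native staining agrees with this reading, and no S1 digest is needed to detect the defect. Keep the conventional spreads and report MRE11-dependent degradation of stalled forks.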